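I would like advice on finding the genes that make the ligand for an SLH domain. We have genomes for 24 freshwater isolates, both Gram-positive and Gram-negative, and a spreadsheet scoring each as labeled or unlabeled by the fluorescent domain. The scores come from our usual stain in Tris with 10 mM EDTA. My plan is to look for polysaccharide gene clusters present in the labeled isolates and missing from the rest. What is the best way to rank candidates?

Check the unlabeled group before ranking anything. EDTA sheds lipopolysaccharide and breaks up S-layers, so that group may include isolates whose natural surfaces bind your domain. Your search would then penalize the very genes you want.

Restain all 24 as matched portions with and without 10 mM EDTA, keeping everything else equal. Include the Gram-negatives, even if their genomes lack the familiar SLH ligand pathway. Score intact cells, using the free tag and a binding-site mutant verified as inactive on the native host as controls.

Then recode the spreadsheet. Isolates dark in both portions form your negative group, and those dark with EDTA but never tested without it are missing data. Isolates labeled only when untreated are EDTA-sensitive binders. Compare them with the negatives separately from those labeled in both conditions, since the ligands may differ. Keep any labeled only with EDTA apart too, as their sites may be masked.

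Now rank clusters by association, allowing for relatedness. Include lipopolysaccharide and S-layer glycosylation genes, but confirm hits experimentally, because those glycans are only proposed SLH ligands.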